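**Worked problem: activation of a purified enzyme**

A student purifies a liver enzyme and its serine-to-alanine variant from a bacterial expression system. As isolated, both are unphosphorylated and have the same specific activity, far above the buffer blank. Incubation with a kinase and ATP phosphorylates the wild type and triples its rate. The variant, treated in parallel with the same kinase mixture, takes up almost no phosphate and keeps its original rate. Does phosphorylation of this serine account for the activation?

A hasty conclusion from an unresponsive mutant can mistake a broken enzyme for lost regulation. That happens when the replacement destroys basal activity, as alanine reportedly does at Ser-505 of phospholipase D1. On limited evidence, glutamine is the informative replacement there, and untested sites merit building both and comparing resting activities.

Here, however, the two proteins have the same specific activity before treatment. Alanine has left catalysis intact, so the ordinary reading applies and a glutamine variant is unnecessary.

Subtract the blank from each rate and divide by the amount of enzyme. Divide the untreated variant's value by the untreated wild type's, which gives a retained fraction of one. Next, divide each treated value by its own untreated value, which gives three for wild type and one for the variant. Report the absolute rates beside these ratios. Phosphate incorporation confirms that the kinase worked and that the variant lost its site. The student can conclude that the data support activation through phosphorylation of this serine.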